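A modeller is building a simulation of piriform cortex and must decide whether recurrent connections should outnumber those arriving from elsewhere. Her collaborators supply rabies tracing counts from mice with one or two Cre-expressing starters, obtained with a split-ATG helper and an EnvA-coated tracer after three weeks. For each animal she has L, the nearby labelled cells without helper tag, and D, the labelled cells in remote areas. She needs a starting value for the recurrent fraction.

Write L = T + B, where T arrived transsynaptically and B comprises cells admitting tracer through Cre-independent TVA expression. Despite the split ATG and pseudotyping, B can match T, so L/(L + D) exaggerates recurrence.

Removing Cre removes T. Several matched no-Cre animals, also kept three weeks, therefore estimate B and should confirm that D needs no correction.

Using group means, the fraction becomes (L − B)/(L − B + D). Rerun the simulation with the highest control count as B, and trust only behaviour that persists. This fraction still describes labelled cells, a possibly biased sample of inputs.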